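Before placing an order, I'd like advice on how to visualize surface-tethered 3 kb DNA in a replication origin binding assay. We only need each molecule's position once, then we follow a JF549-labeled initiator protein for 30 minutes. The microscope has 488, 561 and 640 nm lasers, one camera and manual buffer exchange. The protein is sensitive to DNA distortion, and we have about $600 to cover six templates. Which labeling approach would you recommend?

I'd make all six templates by PCR with one shared primer pair, one carrying 5' biotin and the other 5' Alexa Fluor 647 or Cy5. A single terminal dye leaves the origin undistorted and is spectrally separate from JF549. An HPLC-purified pair typically costs $250 to $400, leaving money for polymerase and cleanup. If the templates lack common flanks, add shared tails in a first PCR with cheap unlabeled primers.

Some mapping dyes can attract the protein's label and mimic binding, so include a restriction site, absent elsewhere in your templates, about six bases from the dye. You can then map, cut and wash before adding protein. Your dyes may be fine, so skip digestion if cut and uncut control DNA behave alike.

Keep the origin several hundred base pairs from either end, and purify without ethidium or UV exposure. Tether at about 10 to 20 pM, wash, and average a second of 640 nm frames with the flow stopped, since the free end moves. Then add protein and record at 561 nm. Sequential imaging suits your single camera, but manual exchange can nudge the slide, so include a few fiducial beads to correct that shift and the 30 minutes of drift.

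The cheaper alternative is biotin-only DNA, stained after the movie with about 50 nM SYTOX Orange once the protein is washed out. That also avoids binding to a terminal dye, though you choose fields blind and miss molecules that detach. Avoid staining beforehand, because intercalators distort the helix and manual washing may leave some behind.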